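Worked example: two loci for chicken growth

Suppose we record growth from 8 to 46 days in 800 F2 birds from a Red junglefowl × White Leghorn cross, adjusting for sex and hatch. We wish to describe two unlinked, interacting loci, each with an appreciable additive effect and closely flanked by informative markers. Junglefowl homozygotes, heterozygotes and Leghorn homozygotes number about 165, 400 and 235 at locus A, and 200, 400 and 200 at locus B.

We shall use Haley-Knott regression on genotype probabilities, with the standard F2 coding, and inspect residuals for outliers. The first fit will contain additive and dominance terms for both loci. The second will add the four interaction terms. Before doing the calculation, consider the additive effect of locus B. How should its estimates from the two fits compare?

Adding terms to a regression leaves an existing coefficient unchanged when the new terms are uncorrelated with those already fitted. The standard F2 coding is built to achieve this. The additive score x is −1, 0 or +1, and the dominance score is +½ for heterozygotes and −½ for homozygotes. With independent loci in 1:2:1 proportions, all scores average zero and the terms are orthogonal.

Are our counts close enough to those proportions? Locus B fits exactly, and half the birds are heterozygous at A, so A's dominance score still averages zero. However, counting Leghorn homozygotes as +1, A's additive score averages (235 − 165)/800 = 0.0875.

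This imbalance at A affects the estimate for B. The additive-by-additive term is the product xA × xB, and because xA does not average zero, that product is correlated with xB. The first fit therefore assigns some of the interaction to B. It estimates B's effect averaged over this sample's Leghorn-rich background, whereas the second estimates it for an ideal 1:2:1 background. Treating genotypes as known, given the close markers, and the two-locus counts as proportional, we have

aB(first fit) ≈ aB(second fit) + 0.0875 × iAA,

where iAA is the additive-by-additive coefficient.

For illustration, if the second fit gave 10 g for both B's effect and the interaction, the first would give about 10.9 g. This particular shift would vanish if the interaction involved only dominance terms, and chance association between the loci may add a little further movement. To obtain estimates that are more stable between fits, we can build the coding from the observed genotype frequencies, as the NOIA statistical model does.

With the standard coding, then, the two estimates should differ modestly despite B's perfect ratio. The first will be displaced from the second by roughly 9% of the additive-by-additive effect, in the direction of that effect.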